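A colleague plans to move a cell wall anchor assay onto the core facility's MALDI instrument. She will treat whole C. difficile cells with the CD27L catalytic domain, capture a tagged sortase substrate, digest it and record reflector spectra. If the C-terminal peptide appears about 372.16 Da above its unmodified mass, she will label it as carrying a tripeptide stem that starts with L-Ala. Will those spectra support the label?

They will support only a composition of one Ala, one Glu and one meso-diaminopimelate. Although CD27L is a presumed amidase, anchor stems released this way lack L-Ala and begin at D-Glu. The main one has a C-terminal alanine and exactly the formula of the tripeptide she expects, so no resolving power can separate them. This is established for one overexpressed, tagged protein in one strain, and her substrate needs its own check.

She should list candidates with and without L-Ala, dimers included, then fragment the +372.164 Da ion, using LC-MS/MS if her instrument cannot do so. Loss of Glu (129.043 Da) with Ala retained, giving y ions at +243.122 Da, together with an 89.05 Da loss, assigns Glu first and supports Ala last. Her proposed label requires the pattern predicted for an untrimmed stem instead, a loss of 71.037 or 200.080 Da. Only concordant ions that the peptide's own residues cannot explain should count.

Add fragmentation to the plan. Until it gives a consistent answer, she should report composition and leave the order unresolved.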